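"Mirror gazing barely beats a nature video, so it barely causes detachment." This reading overlooks what the video does. People who watch one alone in low light also become somewhat detached, which narrows the difference between groups even when the mirror works well.

"This RNA matches the non-targeting control, so it leaves reporter expression alone" is a related mistake. In silencing screens, the control RNA can depress expression too, possibly through a short match to a cellular gene. Both arguments treat a displaced baseline as zero.

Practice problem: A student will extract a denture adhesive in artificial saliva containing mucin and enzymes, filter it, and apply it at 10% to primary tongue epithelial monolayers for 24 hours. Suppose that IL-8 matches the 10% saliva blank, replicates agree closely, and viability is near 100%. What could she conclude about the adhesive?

Match the parts:

| Treatment | Assumed neutral | Possible shared effect |
|---|---|---|
| Mirror gazing | Video | More detachment |
| Candidate RNA | Control RNA | Less reporter |
| Adhesive extract | Saliva | More IL-8 |

She could say only that the extract was indistinguishable from this blank. Calling it non-inflammatory risks missing a response masked by saliva.

What to know: In oral epithelial monolayers, even protein-free saliva at 5–20% can raise IL-8 up to roughly 15-fold at normal viability, by an unknown route. Her protein-containing recipe also raises epithelial IL-8, yet lowers IL-6, and neither recipe consistently raises IL-8 in 3D tissue. The evidence is limited, so tongue cells need their own test.

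What to do: Measure each cytokine in 1, 2.5, 5, 10 and 20% blank saliva and divide by medium alone. Retest the adhesive at the highest percentage within a predefined tolerance, including a known inflammatory stimulus. If every percentage fails, change the model or extract in medium.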